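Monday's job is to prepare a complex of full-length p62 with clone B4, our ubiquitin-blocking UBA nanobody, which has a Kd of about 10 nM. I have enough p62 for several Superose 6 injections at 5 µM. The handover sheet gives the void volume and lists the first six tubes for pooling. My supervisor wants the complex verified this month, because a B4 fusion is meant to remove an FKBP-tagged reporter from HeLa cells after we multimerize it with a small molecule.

The usual move would be to pool the void, reasoning that a C-terminal binder only makes an N-terminally assembled polymer heavier. The flaw is that a UBA nanobody can dismantle the polymer with PB1 untouched. I could pour the real complex into the waste and conclude that B4 had precipitated it. Only one nanobody supports this, by an unknown mechanism, but B4 is similar enough that I should plan for much later elution.

First I need to know where disassembled p62 runs. I will inject K7A/D69A as well as wild type, because the disordered stretches make our globular calibration useless for this.

Then I will hold p62 at 5 µM and add B4 at 1, 2.5, 5 and 15 µM, with a B4-only run. The top point leaves roughly 10 µM free, a thousand times the Kd. The collector stays on from the void until free B4 is through. My priority tubes are those at the mutant's position and a little before it.

On gels, whatever leaves the void must turn up later at full length, or I have to consider cleavage or precipitation. Even a perfect match to the mutant will not let me write "monomer". I will back it up with negative-stain counts of large particles, and with puncta counts in B4-expressing cells, with and without bafilomycin A1. Fewer puncta under both conditions would argue against increased turnover, though blocking ubiquitin binding could do that too.

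I should warn my supervisor now. Dispersed p62 relies on the cargo to crowd its LC3-interacting motifs, and chemical multimerization may not be dense enough. I will test soluble, chemically multimerized, self-oligomerizing and mitochondrial mCherry-GFP reporters for red-only puncta and protein loss, checking p62 and ATG5 dependence. If p62 fused directly to the targeting module clears our reporter while B4 clears only dense cargo, we need a binder that preserves oligomers.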